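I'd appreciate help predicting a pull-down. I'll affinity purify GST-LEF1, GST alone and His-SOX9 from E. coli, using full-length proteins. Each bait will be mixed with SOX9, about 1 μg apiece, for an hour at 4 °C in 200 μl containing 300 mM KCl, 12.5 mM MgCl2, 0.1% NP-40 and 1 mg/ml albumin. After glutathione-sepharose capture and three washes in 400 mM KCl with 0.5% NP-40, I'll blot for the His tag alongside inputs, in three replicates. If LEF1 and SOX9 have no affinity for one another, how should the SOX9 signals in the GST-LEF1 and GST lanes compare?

Both proteins have HMG domains, so bacterial DNA carried through purification could bridge them without any direct affinity. GST alone would not control for that. You have roughly 15–20 pmol of each protein, or 70–90 nM. An illustrative 10–100 ng of contaminating DNA supplies about 15–150 pmol of base pairs, enough to carry a detectable amount of SOX9 if binding held.

Your salt works strongly against this, however. Nonspecific HMG binding is largely electrostatic, and in 300 mM KCl with 12.5 mM magnesium I would expect affinities of roughly micromolar or weaker. Such complexes should dissociate within seconds, against minutes of washing in 400 mM KCl. Tighter recognition sites are scarce in that little DNA, and a bridge needs both proteins to stay on the same fragment.

SOX9 could also stick to beads or aggregated bait, but albumin, detergent and three stringent washes should keep this low with soluble preparations.

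I would expect SOX9 to be absent or similarly faint in the GST-LEF1 and GST lanes, with a clear input band. If you do see enrichment, a nuclease-treated repeat is a simple way to check for residual bridging.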